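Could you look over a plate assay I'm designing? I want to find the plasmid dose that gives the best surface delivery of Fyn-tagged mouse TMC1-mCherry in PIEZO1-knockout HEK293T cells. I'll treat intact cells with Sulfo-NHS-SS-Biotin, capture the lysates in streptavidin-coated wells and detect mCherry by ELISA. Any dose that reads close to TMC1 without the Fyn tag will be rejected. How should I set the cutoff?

Check the assay against confocal imaging before setting any cutoff. In these cells, Fyn-tagged mouse TMC1 reaches the surface yet labels only weakly with your reagent. An ELISA depends on that same labeling step, so you could reject doses that work.

At one middle dose, transfect the Fyn-tagged construct and the version without Fyn, which stays inside the cell. Run your ELISA on both, and image sister wells coexpressing the plasma membrane marker EGFP-CAAX. For each cell, calculate the Manders coefficient as the fraction of EGFP signal overlapping mCherry. Expect an average near one half with Fyn and 1% or less without it. This is not the proportion of TMC1 at the surface, and it doesn't prove insertion.

Then isolate plasma membranes and blot for mCherry. The retained version also gives a band, so look for an increase over it.

If the ELISA clearly separates the pair, use it for your titration. If neither ELISA nor imaging does, suspect delivery. If only imaging does, shortlist doses by imaging and confirm your choice by fractionation.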